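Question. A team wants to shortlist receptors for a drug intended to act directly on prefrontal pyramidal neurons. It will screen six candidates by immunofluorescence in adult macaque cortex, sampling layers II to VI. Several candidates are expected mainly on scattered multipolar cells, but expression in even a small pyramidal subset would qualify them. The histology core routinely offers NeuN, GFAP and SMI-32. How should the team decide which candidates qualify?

Model answer. The decision turns on a few positive cells, and the convenient route would identify them with a single tool. Tools regarded as selective often reach populations omitted from their validation, which then contribute results under another's name. Thus a genetic driver meant for mouse kidney can spare a leg bone yet act in the spine, possibly producing vertebral defects that get a renal explanation.

The convenient tool here is SMI-32. Most cells it labels are pyramidal, but some are large multipolar neurons, probably interneurons. A receptor restricted to interneurons could pick out exactly those exceptions, and the team would then shortlist a drug target on the wrong cells.

SMI-32 overlap therefore cannot qualify a candidate, even as putatively pyramidal. The team should test each receptor against neurogranin or CaMKIIα in the same area, holding the receptor staining conditions fixed. It should also follow labeled dendrites through confocal stacks, accepting only cells with a pyramidal soma and a main apical dendrite running toward the pia. Isolated processes stay unclassified. A candidate qualifies when morphology and the independent marker both indicate pyramidal cells, and remains unresolved when they conflict.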